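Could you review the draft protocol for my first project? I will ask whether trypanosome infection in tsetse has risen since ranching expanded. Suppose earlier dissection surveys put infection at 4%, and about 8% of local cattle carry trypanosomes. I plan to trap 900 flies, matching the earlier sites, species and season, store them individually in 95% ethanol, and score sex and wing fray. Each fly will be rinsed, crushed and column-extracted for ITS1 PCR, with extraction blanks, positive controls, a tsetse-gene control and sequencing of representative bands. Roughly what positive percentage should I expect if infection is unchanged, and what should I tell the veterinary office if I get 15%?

Your matching of sites, species and season removes the main sampling differences, and sex and wing fray let you examine population structure. The blanks, controls and sequencing cover contamination, failed extractions and misidentified bands. Sample size is also adequate, since 15% of 900 has a 95% interval of roughly 13–17%, somewhat wider with clustering by trap.

The difficulty is what the old 4% measured. Dissection counts flies with enough parasites to see in the gut, mouthparts or salivary glands. Whole-fly PCR also counts infections too light to see, along with DNA from infected blood meals in flies that never become infected. Rinsing cannot remove that DNA, and sequencing will correctly identify it as trypanosome.

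If every fly retained detectable DNA from one cattle meal, about 8% would be positive from feeding alone, giving roughly 12% with the original infections. Traps tend to catch hungry flies, so the real contribution is probably smaller. However, 12% is no ceiling, because light infections add to it, and the cattle figure may itself be an underestimate if it came from microscopy. If dissection missed half of infections and half the flies retained meal DNA, you would again get about 12% with no change at all. Those fractions are only illustrative, so my expectation of roughly 6–15% is a guess, too loose to serve as a baseline.

I would therefore change the protocol before you trap. Dissect the flies fresh, using the earlier surveys' organs and criteria, and then preserve the tissues for PCR, decontaminating instruments between flies. You cannot recover that comparison once they are in ethanol. With 900 dissections, unchanged infection would give about 36 positives, and a doubling should be clear if the earlier surveys were reasonably large.

If you have only a PCR result of 15%, tell the veterinary office that 15% of flies contained trypanosome DNA, and that this cannot be compared directly with the earlier 4%. Reporting it as a rise would run a serious risk of blaming ranching for a change of method.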